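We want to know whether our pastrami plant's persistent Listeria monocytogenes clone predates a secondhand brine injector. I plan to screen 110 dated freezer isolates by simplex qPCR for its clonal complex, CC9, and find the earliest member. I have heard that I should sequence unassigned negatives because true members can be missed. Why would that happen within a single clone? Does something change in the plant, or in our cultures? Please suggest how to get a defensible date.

The assay detects lmo1118, an accessory gene, whereas seven housekeeping genes define the complex. Near-identical members of a meat-plant CC9 clone can differ in whether they carry lmo1118, and those lacking it test negative. Deletion through the insertion sequence IS1542 is a possible explanation. Whether the loss occurs in the facility or in culture is unsettled, but sequencing identifies the isolate either way.

In an affected clone, roughly a tenth to a third of isolates can lack the marker. Missing just one early member could make yours appear to arrive with the injector, so work through the archive as follows.

1. Prepare duplicate 10 μL simplex reactions with 5 μL of 2x master mix, 0.3 μM of each primer and probe, and 1 μL of DNA at 5–15 ng/μL.
2. Heat to 95°C for 2 min, then run 40 cycles of 95°C for 3 s and 60°C for 30 s.
3. Accept only clear positives, starting your local cutoff at Ct < 18. Signals from the wrong complex can pass the published Ct ≤ 25 and make your date too early. The stricter value largely prevents this.
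4. Test CC9 first, then pass negative and intermediate isolates through assays for the plant's other known complexes.
5. Check the remainder with prs/plcA species qPCR.
6. Sequence the unassigned L. monocytogenes and assign complexes by multilocus sequence typing (MLST). If a negative proves to be CC9, search its genome for lmo1118 with BLAST to distinguish a missing target from a failed reaction.
7. Sequence the earliest clear CC9 positives too, and compare all the CC9 genomes with the resident clone by whole-genome MLST.

Start with the isolates collected before installation, and report the oldest genomic match, whatever its qPCR result, as the date by which the clone was present.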